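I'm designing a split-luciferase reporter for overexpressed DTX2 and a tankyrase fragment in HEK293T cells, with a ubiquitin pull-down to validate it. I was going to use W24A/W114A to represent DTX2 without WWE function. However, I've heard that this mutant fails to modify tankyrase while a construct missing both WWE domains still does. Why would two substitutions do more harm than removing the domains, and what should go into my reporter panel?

You heard correctly, and nobody has established why. The damaged domains might misfold or get in the way. Alternatively, whole DTX2 might need them to release a self-inhibition that the deletion also removes. What is known is that the deletion binds and monoubiquitylates the fragment, whereas the mutant binds less than wild type and induces no modification. The mutant therefore cannot stand in for absent domains.

Build the deletion as residues 176-622. Do not trim to 384-622, because that core does not bind. Give wild type, mutant and deletion identical reporter tags, and titrate them over three doses beside empty vector. Compare light above background at matched soluble DTX2 levels, confirming binding by co-immunoprecipitation. Assess modification by blotting the tagged-ubiquitin pull-down for tankyrase, with no-added-ligase and C412A/C415A controls.

An active deletion tells you that the remainder is enough in your assay. The WWE domains bind tankyrase on their own and may still contribute in the intact protein. Use full-length DTX2 as your main reporter, with 176-622 as its WWE-free comparison.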